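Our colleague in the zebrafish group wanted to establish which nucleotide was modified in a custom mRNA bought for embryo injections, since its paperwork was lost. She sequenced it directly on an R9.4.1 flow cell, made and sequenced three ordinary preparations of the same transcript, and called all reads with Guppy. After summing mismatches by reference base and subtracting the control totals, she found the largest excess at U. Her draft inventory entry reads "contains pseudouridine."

Uridine is the base that R9.4.1 with Guppy reads least reliably, and it can collect most of the added mismatches even when cytidine carries the modification. Her result therefore fits pseudouridine, but it also fits a modified C. Removing control totals leaves that ambiguity intact, since the excess sits at U either way.

She can reuse her reads. The key change is to compare each position with itself in the ordinary preparations. She should compute mismatches / (matches + mismatches), deduct the site's control mean, and let disagreement among controls determine the depth required and the smallest believable change. Next she should order the sites and tally the bases in the uppermost and lowermost 5%. A candidate must be more frequent in the upper group than in both the lower group and the full mRNA. It should persist at other cutoffs and disappear when one control is scored against another.

Even then, the entry should name only a probable parent base. The ranking is little tested across sequences and unreliable for 2′-O-methylation, so known modified versions of her mRNA would be a useful check.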